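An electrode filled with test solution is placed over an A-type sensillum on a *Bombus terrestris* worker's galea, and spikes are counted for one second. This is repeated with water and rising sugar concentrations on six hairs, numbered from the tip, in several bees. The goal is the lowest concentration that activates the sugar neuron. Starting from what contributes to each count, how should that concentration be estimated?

Sugar spikes S and water spikes W cannot be sorted apart, so at concentration c we observe N(c) = S(c) + W(c). Hence:

N(c) − N(0) = S(c) − [W(0) − W(c)].

Solutes suppress W, presumably including the test sugar. The bracket therefore varies with concentration, and no additive position constant cancels it. However, it cannot exceed W(0), so choosing hairs with little water firing limits the error.

Hairs 1–3 are quieter in water than hairs 4–6. Estimate the threshold from those three alone in every bee. Evidence for this pattern is sparse, so verify it with water first.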